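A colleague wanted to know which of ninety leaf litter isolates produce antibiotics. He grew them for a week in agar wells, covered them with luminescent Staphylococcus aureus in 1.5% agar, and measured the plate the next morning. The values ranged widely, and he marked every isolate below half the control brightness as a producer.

He should repeat the screen with the reporter in broth. In agar, cells at the wall can escape a poorly diffusing antibiotic, and their glowing ring keeps a real producer's well above background. Imaging his plate would show whether this happened. His cutoff also admits ordinary competitors, which can dim the reporter without any antibiotic. On the repeat, he should read at 24 and 48 hours and accept only signals at or below the average of reporter-free blanks plus four standard deviations. Those candidates still need independent confirmation.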